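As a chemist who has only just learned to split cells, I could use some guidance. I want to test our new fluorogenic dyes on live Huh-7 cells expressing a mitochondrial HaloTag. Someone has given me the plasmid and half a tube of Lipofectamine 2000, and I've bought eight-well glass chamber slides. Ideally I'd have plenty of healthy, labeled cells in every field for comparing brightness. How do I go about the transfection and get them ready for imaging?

I'd transfect directly in the chambers and image two days later. Expect only a minority of cells to express, perhaps 20 to 40%, which is usually enough. These amounts assume wells of about 0.8 cm².

1. Check that the slides have a #1.5 coverslip bottom, since ordinary slide glass is too thick for high-resolution inverted imaging. Collagen coating helps attachment.
2. Seed about 20,000 cells per well in 300 µL DMEM with 10% serum and no antibiotics, aiming for roughly 70% coverage the next day.
3. Per well, dilute 200 ng DNA in 15 µL Opti-MEM and, separately, 0.5 µL Lipofectamine in another 15 µL. Serum-free DMEM also works. Scale up for easier pipetting, combine, wait 10 to 20 minutes and add dropwise.
4. Replace the medium after four to six hours to limit toxicity. Pipette against the wall, one well at a time, so the cells never dry.
5. At 24 to 48 hours, add dye in warm medium, starting at 200 nM for 30 minutes with no more than 0.1% DMSO.
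6. Image in phenol red-free medium at 37°C, with HEPES if there is no CO2 supply. Leave the dye present to assess no-wash contrast, then wash three times and image again.

Use the first slide to compare 0.3, 0.5 and 0.8 µL lipid, labeling with a commercial HaloTag ligand such as TMR or JF646. Choose the dose giving the most flat cells with threadlike mitochondria. If none works, try fresh Lipofectamine, which should be refrigerated and never frozen.

Expression will vary between cells, possibly more than your dyes differ. Use one transfection mix across wells, keep microscope settings fixed for spectrally similar dyes, and compare medians from at least 50 cells on three separate days. Include a reference dye, plus untransfected cells with each dye for background.

If you have many compounds, ask a colleague to help make a sorted stable pool. It takes several weeks but gives much more uniform labeling.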